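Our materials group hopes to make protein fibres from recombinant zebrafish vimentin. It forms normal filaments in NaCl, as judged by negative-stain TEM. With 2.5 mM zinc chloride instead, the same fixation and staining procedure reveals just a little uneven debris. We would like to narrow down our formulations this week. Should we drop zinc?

Keep it until you have examined the reaction where it forms. Zinc can produce thick vimentin bundles that barely appear on stained grids. This is best documented for hamster protein, so check yours directly. On a slide, combine 5 µL each of 10 µM vimentin and 5 mM ZnCl₂, add a coverslip and keep it wet for 15 minutes. Without rinsing, search for long fibres using differential interference contrast, alongside a protein-free blank. Repeat with some FITC-labelled vimentin to establish that they contain protein. Continue using TEM for the NaCl formulation.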